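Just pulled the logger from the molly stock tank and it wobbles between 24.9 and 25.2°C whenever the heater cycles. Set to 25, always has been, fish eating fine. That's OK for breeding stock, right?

Yes, that's absolutely fine. A 0.3°C wobble is just the thermostat switching on and off, and is tight control for an aquarium heater. Mollies breed happily at 25°C and see much bigger daily swings in the wild, so leave the setting where it is and carry on.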